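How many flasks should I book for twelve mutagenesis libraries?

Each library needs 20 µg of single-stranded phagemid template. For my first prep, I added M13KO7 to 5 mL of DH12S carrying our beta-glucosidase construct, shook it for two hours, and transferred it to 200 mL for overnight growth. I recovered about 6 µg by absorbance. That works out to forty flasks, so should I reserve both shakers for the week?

Best answer: Forty flasks would build an avoidable loss into your schedule. With DH12S and M13KO7, yield follows the number of cells initially infected. You infected only 5 mL, and their descendants cannot be relied on to keep producing. Dilution can even eliminate the yield.

Grow each 200 mL culture in selective 2xYT, in a 2 L baffled flask, to OD600 0.6 before infecting. That gives several times more template than infecting at 0.05–0.1. Add about 3 × 10¹¹ pfu, or three per cell, since excess helper gains nothing. Incubate at 37 °C for 30 minutes standing and 90 minutes shaking, add kanamycin to 75 µg/mL, and shake overnight undiluted.

You need 240 µg, and a good flask can exceed 300 µg, so provisionally book two places. Experience differs between labs, so check before scheduling the libraries. Digest particles from 1 mL each of diluted and undiluted culture with SDS and proteinase K, and compare them on a 0.7% agarose gel. Purify by anion exchange to get template suited to second-strand synthesis.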